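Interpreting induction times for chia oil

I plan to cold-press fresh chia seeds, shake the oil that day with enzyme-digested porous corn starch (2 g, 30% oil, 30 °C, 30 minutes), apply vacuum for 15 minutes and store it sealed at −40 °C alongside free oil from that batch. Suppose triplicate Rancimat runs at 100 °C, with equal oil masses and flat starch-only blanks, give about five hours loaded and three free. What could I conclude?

The obvious reading is that loading into porous starch delays oxidation. Rancimat detects volatile acids through conductivity, so starch could mislead by releasing or retaining them. Your flat blanks exclude release, and a few grams of starch, continuously swept with air at 100 °C, are unlikely to hold back the surge of formic acid for two hours. Oil batch, mass and storage are matched, and the brief, mild loading should barely alter the oil itself.

The reading holds. Provided the triplicates agree closely, the loaded oil is more oxidatively stable in this test, with an induction time about 1.7 times as long. That factor applies at 100 °C and may differ at room temperature.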